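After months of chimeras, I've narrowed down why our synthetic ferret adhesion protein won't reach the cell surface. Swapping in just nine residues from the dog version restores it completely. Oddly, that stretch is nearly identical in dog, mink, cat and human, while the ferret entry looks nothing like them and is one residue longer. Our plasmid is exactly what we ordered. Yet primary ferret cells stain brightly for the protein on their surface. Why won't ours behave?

Most likely the ferret database entry is wrong, and you have faithfully synthesised a protein that ferrets don't make. Mink is a close relative, so an abrupt difference in such a conserved stretch is suspicious, particularly when the native protein reaches the surface. Your version probably misfolds and is retained in the ER.

A cluster of sequencing indels could have shifted the frame and then restored it, adding one residue. Alternatively, a gene prediction may have used the wrong splice boundary or small exon. Check whether the entry is a predicted model and whether the stretch meets an exon junction, then translate it in all three frames, looking for pieces of the dog sequence. Searching public ferret RNA-seq reads with the flanking sequence could settle this today.

For direct confirmation, amplify and sequence the whole coding region from your primary cells' cDNA, which also catches other errors. Correct the plasmid to match, or clone that product, and repeat the staining with your dog swap as the positive control. Don't assume the dog residues are exactly the ferret ones.

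If the odd stretch does appear in real transcripts, look for a second isoform with the conserved version, which could explain the staining, before testing your construct in ferret cells for a missing partner.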